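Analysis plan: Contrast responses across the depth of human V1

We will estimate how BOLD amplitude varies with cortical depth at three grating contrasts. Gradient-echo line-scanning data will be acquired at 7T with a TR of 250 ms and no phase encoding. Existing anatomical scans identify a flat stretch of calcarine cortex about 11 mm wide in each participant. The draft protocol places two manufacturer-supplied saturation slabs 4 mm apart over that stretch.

Choose the gap from measured line profiles before interpreting any depth response. Thick slabs have gradual edges, so 4 mm on screen may sample around 8 mm on one scanner, while another needs overlap to get that narrow.

We will acquire phase-encoded images with functional timing, plus an unsaturated reference, stepping down from +5 mm. Narrowing costs centre signal, so we will enter overlap only while enough remains. We will keep the narrowest setting with adequate temporal SNR and report its FWHM. Should 4 mm prove essential, we will need thin, sharp inner bands with thick outer bands.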